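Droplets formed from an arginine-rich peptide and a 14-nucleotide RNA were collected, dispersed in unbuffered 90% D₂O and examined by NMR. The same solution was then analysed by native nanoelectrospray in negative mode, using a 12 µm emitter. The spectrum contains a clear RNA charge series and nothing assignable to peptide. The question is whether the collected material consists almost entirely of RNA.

Peak height scales with ion count multiplied by the fraction sharing that mass. Spreading ions evenly over n sodium adducts therefore divides height by n. In negative mode, D₂O apparently promotes such adduction and can nearly erase peptides while sparing RNA, so absent peaks cannot establish absent peptide.

To isolate the solvent's contribution, run a matched H₂O sample and calculate L = (signal-to-noise in H₂O)/(signal-to-noise in D₂O) for each polarity. A much larger negative-mode L, with more adducts, indicates suppression. Roughly 1 µm emitters, ammonium acetate or in-source activation offer partial recovery. Evidence covers few analytes, so replicate your comparison.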